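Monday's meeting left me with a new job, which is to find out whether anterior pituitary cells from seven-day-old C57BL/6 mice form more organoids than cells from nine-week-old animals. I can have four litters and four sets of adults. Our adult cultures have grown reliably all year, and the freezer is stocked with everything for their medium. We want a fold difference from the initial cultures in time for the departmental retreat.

Ordinarily I would give both ages our proven adult medium, but that would curb the neonatal cells and push my answer toward no difference. Perhaps they already make enough of some supplements themselves, although that is unproven.

So half of every preparation gets the complete recipe. The other half gets our supplemented base with just RSPO1, EGF, p38 inhibitor and cholera toxin, at unchanged doses. I will put 10,000 cells in each dome, treat all four conditions on one schedule, and count before splitting.

The fold difference for the retreat will come from the four-factor cultures. I will show the complete cultures too, and test age by medium while allowing for the paired halves. I expect pups to gain enormously and adults to stay level, but the evidence is slim, so I must check both. Poorer adult growth would flatter my ratio.

Finally, I will confirm that the organoids are SOX2-positive and hormone-free, and also express yield per SOX2-positive cell plated, since pups start with proportionally more stem cells.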